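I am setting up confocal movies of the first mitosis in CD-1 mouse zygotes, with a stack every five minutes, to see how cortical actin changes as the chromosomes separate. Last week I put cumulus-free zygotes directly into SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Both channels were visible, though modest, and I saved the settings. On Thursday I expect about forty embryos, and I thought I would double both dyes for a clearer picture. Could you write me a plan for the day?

Keep your dilutions and remove the zona pellucida before staining. Although it looks like no obstacle to small probes, zygotes are reported to label much more strongly once it is gone. Doubling the dyes or raising the laser could interfere with division.

1. Reserve some embryos for an exposure pilot and the controls below.
2. Place a few zygotes at a time in acid Tyrode's solution. Keep them in view, and collect each as soon as its zona has dissolved.
3. Pass them straight through several drops of KSOM. Pipette slowly, because they now stick and break easily.
4. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes labeling less consistent. Treat these amounts as starting values.
5. Wash into medium with each dye at 1:1,500, and move the embryos to the chamber in that medium. Only then add mineral oil.
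6. Choose new settings on your zona-free pilot embryos, leaving headroom for metaphase chromosomes. Last week's settings came from intact zygotes and may saturate these while giving them more light than they need. If you also film intact embryos, pilot those too. Set a shared exposure on the brighter group and check that the dimmer is usable, or else use separate settings.
7. Measure the benefit, since it rests on a single laboratory's qualitative account, and nobody knows whether zona loss or the acid is responsible. Stain intact siblings in parallel and image both sets at identical, unsaturated settings. For each channel, gain = (zona-free intensity − background) / (intact intensity − background). That difference reflects preparation and should not be read as biology.
8. Compare mitotic timing and cleavage with unstained intact and unstained zona-free embryos. Trouble in both acid-treated groups points to the removal step, whereas trouble confined to stained, imaged embryos points to dye or light.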